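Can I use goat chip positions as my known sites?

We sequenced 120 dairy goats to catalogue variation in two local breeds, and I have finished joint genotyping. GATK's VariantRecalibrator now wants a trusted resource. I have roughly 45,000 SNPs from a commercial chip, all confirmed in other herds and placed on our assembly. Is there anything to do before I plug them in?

Yes, screen them against your own calls. A real SNP can still be sequenced badly. Such markers teach the model to tolerate artifacts, and a 99.9% tranche lowers the bar to keep them, letting false SNPs through.

Extract the chip sites from your unfiltered VCF and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3. Use the rest as both training and truth, then recalibrate the full raw callset. The benefit is not established for goats, so compare breed clustering using the SNPs unique to runs with and without screening.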